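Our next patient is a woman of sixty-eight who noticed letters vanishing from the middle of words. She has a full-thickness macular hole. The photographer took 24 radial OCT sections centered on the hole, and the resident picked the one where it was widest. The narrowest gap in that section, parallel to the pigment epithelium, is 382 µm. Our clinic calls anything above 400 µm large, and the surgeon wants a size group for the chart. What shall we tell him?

With a value eighteen microns below a boundary, it is sensible to ask where the number came from. We want the waist of the hole along its widest meridian. Many holes are oval, and their long axes can lie at any angle. When all you have is horizontal lines, you usually cut across that axis and get too small a number. With a standard raster, the shortfall could easily carry a hole like this over the boundary.

But remember what our photographer did. The sections passed through the center of the hole all the way around the clock, and the resident chose the widest. The long axis has already been found, whichever way it points, and the calipers were placed at the right depth.

So we tell the surgeon that the hole is medium, and we write, "Minimum linear diameter 382 µm, radial scan." We add nothing, because an allowance for a missed axis would inflate a sound measurement and put her in the wrong group. He can plan the operation as usual.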